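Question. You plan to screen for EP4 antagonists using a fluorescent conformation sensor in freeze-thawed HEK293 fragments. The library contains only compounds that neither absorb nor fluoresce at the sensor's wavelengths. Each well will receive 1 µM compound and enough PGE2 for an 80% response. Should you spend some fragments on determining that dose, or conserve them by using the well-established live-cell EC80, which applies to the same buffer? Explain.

Model answer. Optical interference, the usual fear in such screens, is excluded by the choice of library. The weak point is the transfer of a working dose from an intact system to a disrupted one. Binding strength may depend on the structure around a protein, so equal concentrations need not give equal occupancy.

For prostanoid receptors, disruption can reduce affinity by an unknown mechanism, even in identical buffer. With a Hill slope of one, a tenfold loss turns the intended 80% response into about 29%, shrinking the screening window. EP4 antagonists can also bind about tenfold more weakly, so useful compounds could be undervalued.

The fragments are worth spending, particularly as laboratories report mixed results and no correction factor can be taken on trust. Anticipate an EC50 10 to 30 times the cellular one, and titrate PGE2 in eight half-log steps from 0.3 to 1,000 times that cellular value, with intact cells for comparison. Verify saturation and take the EC80 from the fragment curve. Then retest hits in living cells, reporting each potency with its preparation.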